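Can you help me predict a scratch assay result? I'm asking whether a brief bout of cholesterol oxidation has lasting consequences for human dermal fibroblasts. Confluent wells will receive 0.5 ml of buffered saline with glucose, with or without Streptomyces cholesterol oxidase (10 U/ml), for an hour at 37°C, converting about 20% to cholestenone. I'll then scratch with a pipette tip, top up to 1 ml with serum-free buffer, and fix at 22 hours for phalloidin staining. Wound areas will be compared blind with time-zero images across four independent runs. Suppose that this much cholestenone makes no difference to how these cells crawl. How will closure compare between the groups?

The treated wells will probably close less, possibly much less, even if 20% cholestenone is harmless to migration.

The reason is that the enzyme is never removed. Topping up from 0.5 to 1 ml only halves it to 5 U/ml, so your one-hour exposure becomes a 23-hour one. Even with some loss of activity, it will keep oxidising cholesterol as more reaches the plasma membrane, taking conversion well beyond 20%, with no serum lipoproteins to replace the loss. Each oxidation also produces hydrogen peroxide, and plain buffer offers little protection. Cholesterol depletion and oxidative stress should both impair crawling, and you may see retracted cells, disrupted stress fibres or detachment. Blinding and four runs would simply measure that difference reliably, and it could be mistaken for a lasting effect of brief oxidation.

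After the hour, remove the enzyme, wash both groups about three times, scratch, rinse and add fresh serum-free medium. Check cholestenone and viability in parallel wells at 22 hours. With that washout, your assumption predicts similar closure in both groups.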